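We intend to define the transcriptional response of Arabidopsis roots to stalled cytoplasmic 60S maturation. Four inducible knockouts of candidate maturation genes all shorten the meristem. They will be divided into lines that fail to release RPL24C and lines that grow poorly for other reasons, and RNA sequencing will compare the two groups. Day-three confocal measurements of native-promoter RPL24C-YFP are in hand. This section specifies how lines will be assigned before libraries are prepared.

Group assignment will not use the existing measurements. Requiring a cytosolic rise in RPL24C-YFP would put truly blocked lines in the comparison group and corrupt the gene list. This fusion is plentiful in normal root cytosol, and its overall level there decreases during a block even though particles retain RPL24C.

Each line will instead receive YFP-NOG1-1, whose release is inferred from yeast to follow that of RPL24C. We will require a faint cytosol before induction and nuclear retention in leptomycin B at 10 µg/mL. Induced and uninduced meristems will be imaged identically on day three. Lines whose background-corrected mean cytosolic signal exceeds the variation among control roots will be provisionally positive, since the limited evidence establishes only the direction of change.

Other maturation defects might give the same image. We will therefore fractionate cytosol from callus on sucrose gradients after six days of induction and quantify 60S proteins by mass spectrometry relative to total signal. Positive lines enriched for RPL24C, NOG1-1 and BUD20 will form the blocked group. Lines negative in both assays will be comparators, and discordant lines will be analyzed separately.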